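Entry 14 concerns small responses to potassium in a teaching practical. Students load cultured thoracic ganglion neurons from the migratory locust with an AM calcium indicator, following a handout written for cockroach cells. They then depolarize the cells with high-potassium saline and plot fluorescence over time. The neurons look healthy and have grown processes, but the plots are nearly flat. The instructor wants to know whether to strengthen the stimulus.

Suspect the indicator first. Locust neurons in culture rapidly sequester and extrude several common AM dyes, and stronger stimulation cannot replace missing cytosolic dye. Load spare dishes with 8 µM Cal-520 AM in L15 containing 10 mM HEPES, pH 7.3, for 90 minutes at 30 °C. Then add the ionophore calcimycin at 5 µM. A large rise shows that the dye reports calcium, while a feeble one points to loading. Evidence against other dyes is only qualitative, and Cal-520 is established in antennal lobe cultures, so verify it in thoracic cells before class.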